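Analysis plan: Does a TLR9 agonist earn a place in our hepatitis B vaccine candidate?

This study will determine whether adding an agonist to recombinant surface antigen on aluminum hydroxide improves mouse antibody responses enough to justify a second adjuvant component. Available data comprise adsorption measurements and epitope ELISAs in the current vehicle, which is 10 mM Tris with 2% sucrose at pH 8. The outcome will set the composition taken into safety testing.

The alum-only comparator will be qualified before any benefit is credited to the agonist. Choosing it by adsorption could exaggerate that benefit, because low-salt alum can bind well while immunizing weakly.

We will report each final mixture's ionic strength, I = ½Σcz², where c denotes ion concentration and z denotes charge. The current vehicle provides approximately 5 mM. The default will instead contain 140 mM NaCl, 5 mM Tris and 2% sucrose at pH 8. Since the sparse evidence for salt concerns a different antigen, the current vehicle will also be tested.

Adsorption, epitopes, precipitation and settling will be assessed after fixed mixing and holding times. Binding of 70–80% will not disqualify a candidate.

Groups will receive 0.05, 0.5 or 5 µg of antigen, either alone or with a constant aluminum dose. The vehicle with the highest mean log titer across doses will define the comparator.

The agonist will then be evaluated in that vehicle. Its inclusion will depend on geometric mean titer ratios, with confidence intervals, after each immunization.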